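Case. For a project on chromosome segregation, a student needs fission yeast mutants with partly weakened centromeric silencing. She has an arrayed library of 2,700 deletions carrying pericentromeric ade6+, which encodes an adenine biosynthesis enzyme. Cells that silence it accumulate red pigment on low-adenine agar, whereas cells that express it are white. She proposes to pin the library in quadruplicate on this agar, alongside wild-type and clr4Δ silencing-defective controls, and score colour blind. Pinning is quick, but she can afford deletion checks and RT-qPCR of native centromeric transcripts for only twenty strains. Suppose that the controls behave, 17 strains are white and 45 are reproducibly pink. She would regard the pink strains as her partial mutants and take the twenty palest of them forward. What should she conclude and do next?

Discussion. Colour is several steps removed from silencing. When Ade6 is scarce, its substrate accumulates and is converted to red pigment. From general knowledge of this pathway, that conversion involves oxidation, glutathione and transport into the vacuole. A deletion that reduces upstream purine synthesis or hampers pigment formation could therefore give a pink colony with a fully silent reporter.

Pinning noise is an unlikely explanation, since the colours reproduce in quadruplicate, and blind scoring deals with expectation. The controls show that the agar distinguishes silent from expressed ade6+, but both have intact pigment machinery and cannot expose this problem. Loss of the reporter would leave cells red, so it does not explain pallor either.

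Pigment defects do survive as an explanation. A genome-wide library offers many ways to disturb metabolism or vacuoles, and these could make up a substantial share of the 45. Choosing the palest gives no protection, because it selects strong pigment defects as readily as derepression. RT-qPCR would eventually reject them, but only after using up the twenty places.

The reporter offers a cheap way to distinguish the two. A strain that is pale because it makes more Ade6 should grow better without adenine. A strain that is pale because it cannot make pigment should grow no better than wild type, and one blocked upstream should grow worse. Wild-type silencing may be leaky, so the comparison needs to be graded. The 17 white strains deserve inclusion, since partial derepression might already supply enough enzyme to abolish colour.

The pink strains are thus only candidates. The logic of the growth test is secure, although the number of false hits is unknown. The remaining question is whether colour should decide which strains enter that test. Doing so would be safe only if partial derepression always produced noticeable pallor. Yet shade varies with growth and pigment handling, and a colony containing mostly silent cells could look red while holding enough expressing cells to grow appreciably without adenine. The number of mutants hidden in this way is unknown, but a retest confined to pale strains could never recover them. Pinning is quick, so there is little reason to accept that loss.

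The entire library should be repinned in quadruplicate on adenine-free minimal agar, alongside wild type and clr4Δ. A parallel plate with adenine will keep poor general health from being mistaken for tight silencing. Growth should be graded as strong, intermediate, marginal or wild type, at a time when the controls are well separated. The intermediate class is the best source of partial mutants, and up to twenty of its most reproducible members should go forward whatever their colour, with pinkness earning no priority. Those whose deletions are confirmed and whose native centromeric transcripts lie above wild type but below clr4Δ are the strains to use for the segregation project.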